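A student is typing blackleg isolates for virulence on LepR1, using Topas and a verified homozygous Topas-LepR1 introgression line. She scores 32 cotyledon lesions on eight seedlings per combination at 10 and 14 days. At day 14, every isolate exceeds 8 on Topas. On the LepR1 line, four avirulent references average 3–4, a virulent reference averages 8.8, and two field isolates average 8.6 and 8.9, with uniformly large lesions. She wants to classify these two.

Question 1. When can a high cotyledon score misrepresent an isolate?

It can mislead when the resistance gene sits in a background that expresses it weakly, as can happen in Westar-derived lines. Some avirulent isolates then cause severe lesions while others remain contained. A single successful control cannot expose this, so high scores on weak or unvalidated lines need retesting in a strong background.

Question 2. Does that concern apply to her plants?

No. Her gene is already in Topas, a background that expresses it strongly. The line confirms this by restricting all four avirulent references while succumbing to the virulent one. Full disease on the parent also shows that the low reference scores were not caused by poor inoculum.

Question 3. What should she report?

She should take the scores at face value and report both field isolates as virulent on LepR1. Each causes about as much disease with the gene as without it, and no second background is needed. Her conclusion covers cotyledon reactions and does not predict crop losses.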